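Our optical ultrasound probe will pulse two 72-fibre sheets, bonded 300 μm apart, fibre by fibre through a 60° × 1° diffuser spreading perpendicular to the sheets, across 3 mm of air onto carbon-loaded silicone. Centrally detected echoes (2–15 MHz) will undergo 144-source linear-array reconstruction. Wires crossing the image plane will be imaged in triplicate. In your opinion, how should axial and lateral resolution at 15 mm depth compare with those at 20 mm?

Each fibre generates ultrasound where its light heats the silicone. Over 3 mm of air, the 60° spread draws each spot into a line roughly 3.5 mm long in elevation while barely widening it along the array. The 300 μm separation between sheets might seem to conflict with a linear-array reconstruction, but it is under a tenth of that length, so the two rows largely overlap in elevation. The resulting path error at 15 mm is at most about 3 μm, against a shortest wavelength of about 100 μm. Treating the sources as one row is sound.

Axial resolution depends mainly on bandwidth, so it should be nearly the same at both depths, roughly 0.1 mm, with little extra attenuation over 5 mm of water. Lateral resolution scales approximately with wavelength times depth divided by aperture. With the same full aperture, it should be better at 15 mm, and the wires should appear up to roughly a third wider at 20 mm.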